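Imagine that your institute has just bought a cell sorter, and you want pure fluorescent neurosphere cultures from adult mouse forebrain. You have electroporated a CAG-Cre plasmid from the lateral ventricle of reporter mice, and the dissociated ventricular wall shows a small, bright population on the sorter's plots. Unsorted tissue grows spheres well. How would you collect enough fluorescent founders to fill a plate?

Most of you would pool more brains and sort the bright cells. But a sorter can only enrich what was labeled, and this delivery route mostly labels the ependymal layer. It essentially misses the sphere-forming lineage, even if you substitute a GFAP promoter and wait eight weeks. Those cells produce a few neurons in the brain, yet in culture they manage only short-lived clusters of five to ten cells.

So change what happens before the sort. Give tamoxifen to GFAP-CreERT2 reporter mice, accepting that some deeper astrocytes will light up too. Because the evidence comes from small groups and a single protocol, try about three mice each way, and verify electroporation in sections from companion animals.

Plate some unsorted cells, set your size cutoff in advance, and passage anything that looks positive. Call the labeled share of full-sized spheres p. Divide your target by the product of p and spheres per mouse, and you have your animal number, before sorting losses. If none of N spheres glows, p is probably below 3/N, and you should abandon that route.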